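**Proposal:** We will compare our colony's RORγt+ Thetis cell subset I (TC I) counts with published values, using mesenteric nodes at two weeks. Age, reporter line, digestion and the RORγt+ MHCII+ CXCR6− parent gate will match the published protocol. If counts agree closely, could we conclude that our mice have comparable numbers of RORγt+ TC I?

**Review:** Age differences would be most readers' concern, but you have matched ages.

I also considered the mandatory marker, since such rules undercount whenever the population claimed includes members without it. Total TC I is such a population. Its weak RORγt expression leaves 40–50% reporter-negative, mostly unrecovered by fate mapping, so totals require a lineage-negative, MHCII-high, NCAM1+ gate independent of RORγt.

Your claim, though, concerns only RORγt+ TC I, defined identically in both datasets. Reporter-negative cells fall outside it, so the conclusion would stand. Keep the conventional gate and report the result as RORγt+ TC I, as proposed.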